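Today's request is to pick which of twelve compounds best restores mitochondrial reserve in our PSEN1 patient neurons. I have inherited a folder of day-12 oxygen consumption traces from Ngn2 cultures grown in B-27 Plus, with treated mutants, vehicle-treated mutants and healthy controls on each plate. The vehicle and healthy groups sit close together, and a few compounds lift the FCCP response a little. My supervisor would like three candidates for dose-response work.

I cannot rank rescue until there is a deficit to rescue. These cells grew with plentiful antioxidants, which can hide the mutant's loss of reserve, so my top three might reflect noise or unrelated effects.

First I will regrow untreated mutants and controls, switching both to 2% B-27 minus antioxidants on day 5 as my primary condition and feeding every three days. I will read them on days 12 and 20. Ngn2 by itself may not reveal the gap until the later date, although adding miR-9/9* and miR-124 can expose it by the earlier one. Reports are sparse and inconsistent across labs, so I will verify the effect against wells kept in complete B-27.

Reserve will be maximal over basal respiration, each corrected by subtracting the rotenone/antimycin A rate. If a reproducible gap opens without differences in survival or maturity, I will retest the compounds at that age and score rescue as (treated mutant − vehicle mutant)/(vehicle control − vehicle mutant).

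The shortlist will then apply specifically to neurons with reduced antioxidant support.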